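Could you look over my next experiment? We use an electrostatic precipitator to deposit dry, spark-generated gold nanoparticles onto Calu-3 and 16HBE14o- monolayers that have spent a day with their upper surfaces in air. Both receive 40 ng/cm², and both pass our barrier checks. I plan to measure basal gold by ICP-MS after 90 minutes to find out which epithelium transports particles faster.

Measure each line's surface liquid first. Even dry particles land in it, and its depth can differ severalfold. A deeper layer dilutes them and lengthens their journey, which may mimic slow transport.

At exposure time, pipette the liquid from unrinsed spare inserts. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, use confocal imaging. Collect apical rinses, cells and basal medium separately at 90 minutes and 24 hours. If the deeper culture holds gold apically and then catches up, suspect the liquid. This mechanism is unproven, so equalize depths, recheck barriers and repeat.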